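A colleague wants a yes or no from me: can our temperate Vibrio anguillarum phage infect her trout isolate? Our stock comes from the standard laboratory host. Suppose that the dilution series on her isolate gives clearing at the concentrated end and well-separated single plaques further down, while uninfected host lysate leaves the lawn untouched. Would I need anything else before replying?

I would want stocks from two hosts if I were mapping this phage's breadth or facing a blank lawn, since one preparation can miss strains that another inhibits. Here, though, she is asking about one isolate, and the stock in hand makes individual plaques on it. Plaques at high dilution require repeated rounds of replication, which clearing alone would not demonstrate. Nothing that a differently grown stock did could undo that positive result. With those plates, I would skip further propagation and tell her yes, it infects her isolate.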